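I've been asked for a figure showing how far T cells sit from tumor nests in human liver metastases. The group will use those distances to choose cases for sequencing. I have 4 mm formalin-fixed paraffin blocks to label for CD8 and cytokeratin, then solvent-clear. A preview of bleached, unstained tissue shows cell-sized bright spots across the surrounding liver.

My distances will be wrong if I count pigment or lose real cells. Copper after staining would suppress labeling in these blocks, so I'll apply it between bleaching and antibodies. After rinsing, I'll use 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness, then PBS for an hour twice and overnight. The effect outlasts staining and clearing. Since other labs' outcomes vary, I'll first image treated, untreated, and no-primary spares identically, confirming that spots fade while background-subtracted CD8 signal holds.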